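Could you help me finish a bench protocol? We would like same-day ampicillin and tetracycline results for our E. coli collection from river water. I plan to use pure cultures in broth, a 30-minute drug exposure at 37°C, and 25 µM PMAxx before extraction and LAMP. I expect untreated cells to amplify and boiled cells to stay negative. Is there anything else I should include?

Add 1× Gram-negative enhancer with the dye in your tetracycline tubes, and keep it out of the ampicillin tubes. As planned, your assay can report tetracycline-susceptible cells as resistant. Adding enhancer everywhere would trade that for another mistake, because it can push ampicillin-resistant cells down to the heat-killed signal after exposure.

Your untreated and boiled cells can behave perfectly through either failure. Keep them, but also expose a known resistant and a known susceptible strain to each antibiotic every time. Require those strains to separate, then report your river results as presumptive.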